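A binding reagent reports only the sites that it can reach, so a covered target looks rare.

Clumps of huntingtin protein illustrate this. One antibody draws a bright ring around a dark center, while another fills the whole clump. The first antibody's site is probably less available inside, for reasons unknown.

Likewise, certain soluble proteins with histidine tags slip through nickel purification columns until the extract is incubated with mild detergent. Hidden tags are one possible explanation. In both cases, a different approach finds protein that the first one missed.

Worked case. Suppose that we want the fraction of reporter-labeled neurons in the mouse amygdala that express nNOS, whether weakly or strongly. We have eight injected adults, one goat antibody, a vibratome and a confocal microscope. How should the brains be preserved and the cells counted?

Preservation comes between the protein and its only probe, and any site lost at that stage becomes a negative cell. The nNOS epitope corresponds to the tag or the site inside the clump. In hippocampus, routine 4% paraformaldehyde hides much nNOS, probably by masking. The amygdala may behave similarly, making specific labeling look indiscriminate, but this needs testing. Neither parallel supplies the remedy, which comes from hippocampal practice.

Begin with fixation that is both weak and brief. Immerse fresh blocks in 1% paraformaldehyde at 4°C, trying one, two and four hours, and choose the shortest that preserves morphology and reporter. Embed the soft tissue in agarose, cut 50 µm sections, and stain alongside 4% tissue. Higher overlap at 1% would confirm the suspicion. Count double-positive somata per animal, inspect processes too, and report the percentage as a lower bound.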